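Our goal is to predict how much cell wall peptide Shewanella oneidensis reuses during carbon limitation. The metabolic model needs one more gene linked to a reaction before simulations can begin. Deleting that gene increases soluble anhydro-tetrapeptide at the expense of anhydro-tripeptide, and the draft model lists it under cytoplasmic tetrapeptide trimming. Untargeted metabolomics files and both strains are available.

The gene's placement will be tested before any flux is fitted. Turnover products carry the stems of the wall that released them, so this shift could reflect loss of either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase. Choosing wrongly would make the model block a recycling step that still works.

We will first quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in both strains. We will then analyze muramidase digests of their sacculi, and repeat the soluble measurements on cells and supernatants after deleting ampG from each.

The gene will keep its cytoplasmic reaction if the tetrapeptide precursor accumulates, the wall retains 3-3 cross-links, and blocking import abolishes the anhydro-tetrapeptide difference. It will move to periplasmic wall remodeling if that precursor stays absent, the wall loses 3-3 links and tripeptide stems, and the difference persists without import. In either model, the measured wall composition will inform the mixture entering recycling.

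These signatures have little validation across species, and redundant transpeptidases or an Mpl that rejects tetrapeptides could obscure them. If the tests disagree, we will simulate both placements and present both reuse estimates.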